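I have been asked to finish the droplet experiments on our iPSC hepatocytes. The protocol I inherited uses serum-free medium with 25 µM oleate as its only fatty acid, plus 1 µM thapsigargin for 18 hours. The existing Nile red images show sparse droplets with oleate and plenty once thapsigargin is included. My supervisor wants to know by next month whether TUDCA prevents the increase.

The usual move is to add TUDCA to the existing recipe, which can fail when that recipe is rich in palmitate. Around 200 µM, much of the lipid needs no stressor, and rescue can vanish altogether. That would call for a palmitate series with matched controls.

This protocol has no palmitate, however, and the oleate wells show that thapsigargin supplies most of the signal. There is no heavy load to reduce, so I will use the recipe as written.

I will run oleate with and without thapsigargin, each with and without 500 µM TUDCA pretreatment, alongside carrier and single-drug controls. The oleate stays because thapsigargin alone would leave little lipid to rescue. I will report lipid per cell and check the nuclear counts for cell loss. Sister wells harvested at about 4 hours will tell me whether TUDCA lowers CHOP and spliced XBP1.

If both the markers and the droplets fall in independent runs, I can say that ER stress probably contributes, while acknowledging that TUDCA does other things too.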